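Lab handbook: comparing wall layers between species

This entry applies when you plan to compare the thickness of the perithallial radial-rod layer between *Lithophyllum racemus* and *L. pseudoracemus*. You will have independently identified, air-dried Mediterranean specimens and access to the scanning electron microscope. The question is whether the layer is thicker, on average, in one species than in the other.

Take these measurements directly in the perithallus of both species.

Another tissue is worth visiting when the job is to score primary crystallite shape. In these algae, those outer crystallites form regular rhomboids in the hypothallus but look irregular in the same specimen's perithallus and often its epithallus. Experience of this differs between labs, so for shape scoring you would compare tissues in your own material and try the hypothallus before declaring plates missing. Here the quantity is defined in the perithallus and makes no use of primary crystallite shape, so the ordinary procedure holds.

1. Fracture, mount and coat all specimens alike. This keeps preparation from being confounded with species.

2. Locate the perithallus, beneath the epithallus and meristem, and choose comparable regions in every specimen. A thickness taken from the hypothallus would answer a different question.

3. Select walls broken cleanly across and view them squarely. Oblique breaks and tilted views distort apparent thickness.

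4. Identify the radial rods. They lie between the outer primary crystallites and the granular lining of the cell cavity, and including either neighbour would inflate the reading. Keep walls with irregular outer crystallites as long as the rod layer's boundaries are visible.

5. Capture calibrated images at a common magnification and code the filenames. Boundaries will then be equally resolved, and the person measuring won't be swayed by the species name.

6. Measure straight across the rod layer in several cells per specimen, then average within each specimen. Cells from one alga are not independent replicates.

7. Compare the specimen means between species, since the specimen is the unit sampled. Report the difference in perithallial rod-layer thickness with its confidence interval.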